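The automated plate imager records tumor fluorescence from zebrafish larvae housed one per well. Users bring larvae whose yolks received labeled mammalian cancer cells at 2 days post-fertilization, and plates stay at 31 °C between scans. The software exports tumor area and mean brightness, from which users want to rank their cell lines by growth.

1. Include a second injection site on a trial plate. Lines that grow well elsewhere may multiply, idle, or fade in yolk, and findings vary by lab.
2. Book daily scans, since two scans can miss a reversal. At 31 °C, B16 mouse melanoma reaches around 170% of baseline by day 3 (250% for tumor-repopulating cells), then falls sharply at 5 to 6 days post-fertilization. Dexamethasone averts this, suggesting immune rejection.
3. Plot area times brightness before ranking, because a peak is not guaranteed. Report peak/initial and final/peak if one appears, and final/initial otherwise.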